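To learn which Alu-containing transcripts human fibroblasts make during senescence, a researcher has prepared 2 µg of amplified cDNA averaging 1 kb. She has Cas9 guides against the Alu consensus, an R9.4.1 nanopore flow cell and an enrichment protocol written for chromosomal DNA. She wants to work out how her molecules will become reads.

The 1 kb length matters: 3 × micrograms ÷ kilobases gives about 6 pmol of ends. Phosphatase spares their 3′ hydroxyls, so each can presumably join an adapter's motorless strand. Those adapters deliver nothing yet occupy most pores.

The hydroxyls must therefore go before Cas9 creates fresh ends. Treat the cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL transferase buffer at 37 °C for two hours. Heat at 75 °C for 20 minutes, bead-purify, then dephosphorylate and cut. Adapter-state pores should nearly disappear, which tests this reasoning.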